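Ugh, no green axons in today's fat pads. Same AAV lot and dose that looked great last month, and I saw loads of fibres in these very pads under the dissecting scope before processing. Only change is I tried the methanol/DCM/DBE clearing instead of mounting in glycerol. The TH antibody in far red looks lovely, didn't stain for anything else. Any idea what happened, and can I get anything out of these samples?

The clearing almost certainly quenched your GFP. Methanol dehydration and these solvents destroy its fluorescence, while antibody dyes survive, which is why TH looks lovely. The protein is usually still there, so you have a good chance of recovering the signal with an antibody.

Image the TH first, then try this on one piece:

1. Wash out the DBE with DCM, move to 100% methanol, and rehydrate through 80, 60, 40 and 20% methanol into PBS, allowing 30 to 60 minutes per step.
2. Permeabilise and block as before, then incubate with anti-GFP at about 1:500 to 1:1000 for four to seven days. Chicken polyclonal is a good choice, provided your TH antibody isn't also chicken.
3. Wash for a day and add a cross-adsorbed Alexa Fluor 555 or 568 secondary for three or four days. Far red is taken, and fat autofluoresces badly in green.
4. Wash, dehydrate and clear again.

If fibres appear, process the rest. If only the surface stains, cut thinner pieces, and if nothing does, try another anti-GFP antibody, alongside uncleared GFP-positive tissue if you have any. At worst, you still have the TH data.

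Next time, include anti-GFP with the TH primary. If you want native fluorescence, go back to glycerol or use an aqueous method such as CUBIC.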